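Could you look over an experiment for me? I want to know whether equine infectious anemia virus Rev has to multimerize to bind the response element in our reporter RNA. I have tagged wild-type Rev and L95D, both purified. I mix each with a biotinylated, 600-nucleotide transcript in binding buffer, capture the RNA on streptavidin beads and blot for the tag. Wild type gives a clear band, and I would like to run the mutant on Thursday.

Run L95D as it is, beside wild type, over the same range of soluble protein concentrations. Matching the inputs matters most, because a difference in usable protein would look like a difference in binding.

This mutant does mislead in cellular export assays. There it loses nuclear localization as well as self-association, and fails even on transcripts that tolerate poor multimerization. Those assays call for L95D with a C-terminal SV40 nuclear localization signal, or the milder, normally localized E109K. Your purified protein meets its RNA in a tube, with no nucleus to reach, so you have nothing to reclone.

Hold the RNA amount and washes constant, include beads alone and an RNA lacking the element, and blot input beside bound material. Confirm that your mutant preparation self-associates poorly. Specific capture would then indicate that binding survives weakened multimerization. A fainter band could simply mean fewer Rev molecules per RNA.

Report this as a binding result. Export would need its own test for each transcript, since longer RNAs tend to rely more on multimerization.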